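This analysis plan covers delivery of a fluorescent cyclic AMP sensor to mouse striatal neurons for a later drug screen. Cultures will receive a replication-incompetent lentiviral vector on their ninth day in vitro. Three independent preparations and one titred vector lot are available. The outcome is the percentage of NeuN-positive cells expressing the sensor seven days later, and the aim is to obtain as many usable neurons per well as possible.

Vector alone is likely to miss neurons shielded by accumulated hyaluronan. We will therefore add fresh hyaluronidase alongside it, supplying one-third of the final volume as a threefold stock, and leave the medium unchanged for at least 48 hours. Because benefit in striatal cells is uncertain, final concentrations of 0, 10 and 30 U/mL will be compared within each preparation. Extra death is not expected but will be checked with propidium iodide and Hoechst. All screening wells will receive the dose giving the best coverage without altering survival or sensor responses.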